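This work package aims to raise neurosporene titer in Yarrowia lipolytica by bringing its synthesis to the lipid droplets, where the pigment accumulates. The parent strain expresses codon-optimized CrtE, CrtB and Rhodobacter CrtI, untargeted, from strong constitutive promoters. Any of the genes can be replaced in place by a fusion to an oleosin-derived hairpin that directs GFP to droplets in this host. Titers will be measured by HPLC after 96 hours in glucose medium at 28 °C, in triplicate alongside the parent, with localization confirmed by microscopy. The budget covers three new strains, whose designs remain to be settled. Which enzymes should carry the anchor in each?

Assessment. The choice depends on where each substrate resides. CrtE uses prenyl diphosphates supplied by the cytosolic mevalonate pathway, and its product, GGPP, retains a charged head group that should allow exchange between cytosol and membrane surfaces. Yarrowia also has its own GGPP synthase, so anchoring CrtE would relocate only part of the supply. It is the weakest candidate for a limited budget.

CrtB makes phytoene, the first intermediate that is essentially insoluble in water. Phytoene should stay in the membrane where it forms or drain into droplets, where an untargeted desaturase may reach it poorly. Anchoring CrtI could recover that stored pool, while anchoring CrtB as well would deliver fresh phytoene beside it. Anchoring CrtB alone risks stranding the intermediate, although untargeted CrtI associates with membranes and may already visit the droplet surface.

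The Rhodobacter desaturase naturally stops mainly at neurosporene, and HPLC would distinguish any drift toward lycopene, so product specificity needs no extra work. Its origin matters more in another respect. It is a flavoenzyme adapted to a bacterial bilayer and must pass electrons to an acceptor to keep turning over. A tether on a droplet monolayer might impair that exchange or its access to substrate. Because replacement removes the untargeted copy, putting anchored CrtI in every design would let one poor fusion spoil all three strains.

The hairpin itself comes from a plant protein that reaches droplets through the endoplasmic reticulum, so some enzyme may remain there while droplets are small. Its performance with GFP in this host and the planned microscopy address that adequately.

The three strains will carry the anchor on CrtI alone, on CrtB alone, and on both CrtB and CrtI, with CrtE untargeted throughout. Together with the parent, they separate the effect of each fusion from the benefit of bringing the two together. The double fusion is the likeliest winner, although confidence in that ranking is only moderate.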